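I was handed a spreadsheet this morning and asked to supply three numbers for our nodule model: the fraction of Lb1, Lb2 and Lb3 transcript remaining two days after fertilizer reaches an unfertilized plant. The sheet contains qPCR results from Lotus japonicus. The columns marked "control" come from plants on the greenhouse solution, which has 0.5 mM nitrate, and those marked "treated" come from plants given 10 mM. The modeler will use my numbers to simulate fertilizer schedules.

I could just divide treated by control, but the model starts at zero nitrate and these controls did not. Although 0.5 mM allows nodulation, two days of it can remove around one to two thirds of these transcripts. If the fraction lost is f, apparent fold repression equals true fold repression × (1 − f) for the same endpoint. My remaining fractions could be about twice too high, and every simulated schedule would look too gentle. Above all, I need a nitrate-free baseline.

1. I will grow new plants on nitrogen-free Broughton and Dilworth medium from inoculation, for harvest at four weeks.
2. For the last two days, I will give 0, 0.5 or 10 mM KNO₃, with 10 mM KCl as a salt control.
3. I will collect all nodules at one age, because Lb1 drops steeply with maturity and Lb2 drifts down.
4. I will assay the genes individually, or abundant Lb3 will swamp the others. Lb1 and Lb2 have nearly identical coding regions, so Lb1 needs a primer in its 3′ untranslated region and Lb2 one in its 5′ untranslated region.
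5. I will normalize efficiency-corrected quantities to the geometric mean of ubiquitin and eIF4A, after confirming their stability.
6. I will check that KCl resembles no treatment and that class 1 phytoglobin transcripts rise at 10 mM, which would argue against general RNA loss.
7. For each gene, I will hand over expression at 10 mM divided by expression at 0 mM, plus f = 1 − (expression at 0.5 mM/expression at 0 mM).

Could f rescue the spreadsheet? I don't know that weeks at 0.5 mM act like two days, so I will keep an extra group on greenhouse solution throughout. I must also tell the modeler that these parameters describe RNA and cannot stand in for protein or fixation.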